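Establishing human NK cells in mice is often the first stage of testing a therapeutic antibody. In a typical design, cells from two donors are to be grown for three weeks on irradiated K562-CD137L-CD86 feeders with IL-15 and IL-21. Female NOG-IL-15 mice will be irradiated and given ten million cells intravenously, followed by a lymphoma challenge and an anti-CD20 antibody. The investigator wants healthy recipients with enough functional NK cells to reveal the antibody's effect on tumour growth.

Wash the cells and culture them without any cytokines for the last two to four days before transfer. For a day 21 harvest, start by washing on day 19, omit IL-15 as well as IL-21, and handle both donors identically. Give the mice 0.9 Gy on day 17, and base the injected dose on viable cells.

Uninterrupted feeding looks safer for a cytokine-dependent cell, but it is harder on the recipient. Freshly stimulated cells produce a reversible weight loss at 24–48 hours, worsened by irradiation and drastic with some donors. Washing and resting prevents it. The cells retain CD16 and antibody-dependent antitumour activity, and their numbers in blood and spleen are equal or higher.

Experience differs between laboratories, so each should verify the effect. Halve a culture on day 19, wash both halves and replace the cytokines in one. After equal viable doses, compare weight and blood engraftment, including controls given only irradiation. Unless this shows the rest to be ineffective, use rested cells throughout and weigh each donor's recipients on both days after injection.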